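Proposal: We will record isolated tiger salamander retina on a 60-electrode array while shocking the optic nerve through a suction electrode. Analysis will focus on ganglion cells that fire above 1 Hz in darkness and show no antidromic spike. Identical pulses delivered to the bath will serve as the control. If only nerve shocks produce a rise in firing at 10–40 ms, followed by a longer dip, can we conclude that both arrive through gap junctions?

Review: The argument assigns a mechanism by elimination, after a strong artificial stimulus. Such a stimulus may alter the responsiveness of cells as well as send signals between them, and a control that omits the stimulated structure removes both effects together.

Here, bath pulses address stray current, and the selection rule excludes directly evoked spikes. Neither addresses an excitability change caused by stimulating the nerve. Crediting the whole response to junctions could therefore greatly overstate coupling.

In salamander the two phases do behave differently. The brief rise survives gap-junction blockade, while the dip usually disappears, so each needs its own test. Please record the same cells before and during 100 µM meclofenamic acid, with 100–200 shocks spaced 1–1.5 seconds apart, and score the phases separately. Loss of the dip will show that the drug acted. If the rise remains, write that coupling alone is unlikely to explain it. A transient change in intrinsic excitability would be plausible but unproven, since incomplete blockade, excitatory synapses and efferent fibres remain possible.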